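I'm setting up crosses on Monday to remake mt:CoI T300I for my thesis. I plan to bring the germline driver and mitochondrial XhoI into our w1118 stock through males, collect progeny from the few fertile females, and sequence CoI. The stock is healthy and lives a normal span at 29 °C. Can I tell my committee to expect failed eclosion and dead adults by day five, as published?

Not yet, because that plan will probably produce healthy mutants. Lethality requires leucine at residue 109 of mitochondrial CoIII, which is harmless by itself. The proline in most stocks, including tested w1118, rescues T300I. Postpone the crosses and compare your stocks' complete mtDNA coding regions with the original mutant's. Include your driver, since the original donor was a driver stock. Use females from the closest match with homoplasmic leucine, introducing transgenes through males. Confirm both sites and homoplasmy in recovered lines, then pilot at 29 °C before promising your committee anything.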